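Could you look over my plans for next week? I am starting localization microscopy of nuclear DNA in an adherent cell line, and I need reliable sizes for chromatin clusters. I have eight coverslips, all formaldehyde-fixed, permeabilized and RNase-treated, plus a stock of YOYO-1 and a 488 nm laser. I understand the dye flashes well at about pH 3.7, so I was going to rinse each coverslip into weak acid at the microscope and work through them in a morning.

Allow most of a day, because the pH needs to come down over hours. A direct acid rinse can cost fixed nuclei something like 40% of their volume in ten minutes, even with almost no salt present, so you would be sizing clusters in a contracted specimen. It also raises background and speeds bleaching.

Give the cells about 12 nM YOYO-1 for 45–60 minutes and wash them. Then seal each coverslip over PBS to which you have just added 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. The enzyme makes the acid slowly in place. Do not use an old batch, which will already be sour enough to deliver the same shock.

Follow the pH on a spare preparation for three to five hours. Begin acquiring at 1–2 kW/cm² once brightness is down to about a fifth and flashes are well separated.

The shrinkage estimate is based on a single cell line, so compare confocal volumes of the same nuclei before and after your incubation.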